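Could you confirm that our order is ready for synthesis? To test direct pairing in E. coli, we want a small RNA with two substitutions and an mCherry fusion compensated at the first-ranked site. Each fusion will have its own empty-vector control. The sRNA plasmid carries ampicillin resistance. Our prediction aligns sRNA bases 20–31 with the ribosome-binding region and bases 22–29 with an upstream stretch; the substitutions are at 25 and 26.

Your controls take care of the usual concern, that leader changes shift basal expression. However, your edit falls in a surface with two possible partners, and such edits tend to lose both while only one is blamed. The regulator YAP's S94A mutation, intended to release TEAD, also weakens association with SRF, making TEAD look necessary where it isn't.

Bases 25 and 26 lie in both predicted duplexes. If repression requires both, your fusion won't rescue it, and you could abandon a real target.

Please extend the order. The same sRNA bases can pair at two sites, so first check the leader and early coding region for other matches. Then add an upstream-compensated fusion and one with all four changes. Assay every fusion with both sRNAs. Continued wild-type repression of a single-site mutant won't exclude that site, so test the combined fusion before rejecting pairing.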